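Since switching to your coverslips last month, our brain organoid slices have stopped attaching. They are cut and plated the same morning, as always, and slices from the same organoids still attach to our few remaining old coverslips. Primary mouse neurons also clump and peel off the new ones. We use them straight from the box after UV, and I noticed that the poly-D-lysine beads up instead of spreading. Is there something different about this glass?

Very likely, yes. Beading poly-D-lysine means the surface is hydrophobic, most often from a residual film from manufacturing or packaging, so the coating goes on unevenly. Your old coverslips and the mouse neurons both point to the glass, and hood UV won't remove such a film.

I'd clean them in 1 M HCl at 50 to 60°C for at least four hours or overnight, in a fume hood, keeping them separated. Rinse five times in ultrapure water, then in ethanol, dry and sterilise. If you have a plasma cleaner, one to five minutes of air or oxygen plasma just before coating is quicker.

Check with a drop of water, which should now spread. Then coat with 0.1 mg/mL poly-D-lysine, ideally in borate buffer at pH 8.5, overnight, rinse three times and add laminin if you normally use it. Before committing more slices, compare cleaned, untreated and old coverslips with spare neurons, which should tell you within a few days.

If water still beads, the glass may carry a more persistent treatment, and precoated coverslips sold for neuronal culture would keep you going. Please send us the product and lot numbers and a photo of the beading either way, and keep a few untreated ones, so we can check whether this lot is faulty and look into a replacement.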